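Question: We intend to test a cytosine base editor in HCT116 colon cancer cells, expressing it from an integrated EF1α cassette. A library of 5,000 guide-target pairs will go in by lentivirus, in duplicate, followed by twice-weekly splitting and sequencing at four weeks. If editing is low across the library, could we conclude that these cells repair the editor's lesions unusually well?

Best answer: You would be judging an activity from the distant descendants of the cells that received it. If an activity impairs growth, the descendants come disproportionately from cells in which it failed. People cloning bacterial antiviral defences sometimes recover only broken plasmids, possibly because intact ones harm the host.

Your equivalent of the broken plasmid is a cell with a weak or silent editor. Should those cells expand, good early editing could look poor by week four, and you would wrongly credit DNA repair.

With constitutive cytosine editors in K562, edited fractions can slip and replicates disagree from about day 21, even with plentiful cells. Toxicity hasn't been established, and HCT116 needs its own check. Collect on days 3, 6, 10, 14, 17, 21 and 27. A rise followed by a fall would point to a changing population, since completed edits are permanent. Provisionally use days 10–17, confirm that editing is near maximal and replicates agree there, and pool those reads per replicate before interpreting the level.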